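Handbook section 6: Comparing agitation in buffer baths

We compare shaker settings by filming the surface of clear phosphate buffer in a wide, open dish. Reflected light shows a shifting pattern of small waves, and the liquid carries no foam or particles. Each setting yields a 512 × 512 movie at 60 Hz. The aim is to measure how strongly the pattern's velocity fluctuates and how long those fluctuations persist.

Ripples on a clear liquid look alike and keep changing shape. A Kanade-Lucas-Tomasi tracker can therefore hop between them, even with its default 31-pixel window, making fluctuations seem stronger and briefer than they are.

1. Set a 129 × 129 window and one pyramid level. This matters most, because many ripples together are harder to mistake, and omitting coarse levels keeps distant false matches out of reach.
2. Allow 8 pixels of forward-backward error. The 0.25 pixels used for solids can eliminate most trajectories.
3. Seed minimum-eigenvalue features on many frames and follow them 32 frames each way, which captures more short-lived features.
4. Calculate v(t) = x(t+1) − x(t) and subtract the mean over all tracks in the movie. Individual track means would introduce artificial anticorrelation.
5. Compare 31-, 65- and 129-pixel windows on a short clip, because these settings were judged qualitatively on only a few water movies. Go smaller only if overlays show that hops remain equally rare.
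6. Report the result as image motion, since the buffer itself may move differently. Note that the large window smooths fine detail.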